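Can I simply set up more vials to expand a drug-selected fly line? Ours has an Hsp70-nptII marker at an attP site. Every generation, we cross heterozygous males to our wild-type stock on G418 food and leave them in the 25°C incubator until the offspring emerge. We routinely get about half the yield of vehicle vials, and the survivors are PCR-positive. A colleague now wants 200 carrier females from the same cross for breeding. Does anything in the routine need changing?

Yes, just set up more vials, and keep the dose and temperature as they are.

The thing to check with an Hsp70-driven marker is whether its uninduced expression protects carriers. It can fall short with hph on hygromycin B, or with another marker at a weakly expressing insertion site. Carriers then die along with their siblings unless they receive repeated heat shocks during development. The warning sign is a yield well below half of the vehicle yield.

Your routine already answers that question for this insertion, in heterozygotes, at this dose. Half of the offspring inherit the marker, you recover about half, and those flies are carriers. There is no appreciable loss for heat shock to rescue.

To plan the expansion, divide your usual vehicle yield by four, since half of the offspring are carriers and half of those are female. Divide 200 by that figure to get the number of vials. Add spares for infertile crosses and, if your colleague needs virgins, for missed collections. Then rear them at 25°C as usual.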